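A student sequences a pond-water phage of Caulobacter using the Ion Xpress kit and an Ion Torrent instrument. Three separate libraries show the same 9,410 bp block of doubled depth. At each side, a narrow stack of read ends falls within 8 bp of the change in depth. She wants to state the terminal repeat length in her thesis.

**Does this agreement establish the ends?**

No. Losing terminal DNA moves both signals inward in every similarly prepared library.

**What can she write now?**

The repeat is probably at least 9,410 bp, with approximate ends. Either might extend roughly 75 bp further, although evidence for that size is limited.

**How can she settle it?**

She should Sanger-sequence virion DNA outward from 150–250 bp inside each boundary. Where the signal halves, the base preceding the extra A is terminal. Both ends need testing, because one can be right alone.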